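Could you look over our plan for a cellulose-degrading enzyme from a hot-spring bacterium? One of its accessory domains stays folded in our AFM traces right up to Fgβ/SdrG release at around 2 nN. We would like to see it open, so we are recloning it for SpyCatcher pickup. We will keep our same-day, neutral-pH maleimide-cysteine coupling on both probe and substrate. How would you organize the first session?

Your same-day maleimide coupling stands out, because it leaves the anchors largely ring-closed. Repeated SdrG pulls probably strengthened them through force-driven hydrolysis. SpyCatcher tethers are loaded only once, so they may break below your present limit.

Keep SdrG as the benchmark. Spend the session comparing untreated covalent tethers with ones hydrolyzed at both ends in mildly alkaline buffer, matching loading rates and confirming intact fingerprints. Neither the explanation nor this remedy is established for your system. Claim additional domain stability only if those tethers really exceed your earlier forces.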